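A yeast biologist who sees cargo arriving normally in peroxisomes would assume that transport is intact. However, the carrier Pex7 is so abundant that delivery can continue in a faulty mutant. Reducing the carrier exposes the fault. Any system with a large reserve can absorb damage without showing it.

**Exercise**

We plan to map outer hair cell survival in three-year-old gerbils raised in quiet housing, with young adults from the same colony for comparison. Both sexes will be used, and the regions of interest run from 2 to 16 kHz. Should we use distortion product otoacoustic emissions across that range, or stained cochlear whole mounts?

**Solution**

An emission, like delivered cargo, is an end product. If hair cells are in surplus as the carrier is, the map would show depleted regions as healthy. That mechanism is only a possibility, and we cannot turn down cell number as we would a carrier. Softer tones might expose a deficit, but would give no count.

Use whole mounts. In ageing, well-hearing mice, emissions can hold steady with half to three quarters of the local cells gone, particularly toward the apex. For gerbils, treat this as a suspicion. Count labelled cells from apex to base, and express density as a percentage of the young value at each place. Recording emissions from those ears first should show whether gerbils conceal loss too.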